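Deleting a receptor at a chosen age should reveal how much its target needs it. I've been reading about Stra6, a protein that dietary vitamin A induces in mouse brain vessels. Delete the receptor after ordinary feeding and plenty remains for weeks, perhaps as leftover protein. Withhold the vitamin until after deletion, and the dependence becomes clear.

What I take from this is that a state may be easier to avoid than to undo.

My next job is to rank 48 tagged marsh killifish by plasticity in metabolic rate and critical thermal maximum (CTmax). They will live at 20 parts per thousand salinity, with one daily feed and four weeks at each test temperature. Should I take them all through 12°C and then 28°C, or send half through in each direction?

The second option assumes that a change reverses as readily as it develops. If it doesn't, some subjects will have a baseline still coloured by the treatment. Warmth is my vitamin A, and cooling is my attempt to switch its effects off. Fish sent warm first would slip down the CTmax ranking and climb the metabolic one, and I would mistake my own allocation for individuality.

The mice can't tell me those directions. It is a fact about killifish that warm acclimation and testing leave CTmax about 1°C higher and metabolism lower after four cold weeks, whereas starting cold makes no detectable difference at 28°C. Counterbalancing would only halve the average bias while scrambling my ranks.

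Waiting longer is unreliable in the mice, though six to eight cold weeks might help here. I would still need to estimate order effects at each temperature and rank within orders. So I'll run everyone cold first, measure metabolism before CTmax, and keep extra fish at constant temperature to pick up changes due to time or retesting.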